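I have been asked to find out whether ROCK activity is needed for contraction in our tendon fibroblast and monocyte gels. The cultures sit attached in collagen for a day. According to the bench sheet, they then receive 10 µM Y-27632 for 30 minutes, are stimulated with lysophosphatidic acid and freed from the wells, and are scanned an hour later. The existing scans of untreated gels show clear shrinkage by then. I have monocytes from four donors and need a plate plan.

My first question is whether the dose covers the event being measured. That becomes doubtful when attached co-cultures spend days exchanging signals before they contract. There, tofacitinib at casting can look inactive although addition a day later largely blocks contraction, and TGF-β receptor inhibition runs the other way. Such an experiment needs several addition times.

Here, only 90 minutes pass between drug and final scan. I start the contraction myself, with the inhibitor freshly in place, and there is no long lag for it to span. One pretreatment will do, so I will follow the sheet.

1. I will cast 250 µL gels with equal cell numbers, let them set for an hour at 37°C, add 750 µL of medium and leave them attached for a day.
2. For each donor, I will assign triplicates to vehicle and Y-27632, each with and without lysophosphatidic acid. The unstimulated wells will show how much shrinkage comes from release alone.
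3. I will scan every gel for its starting area. Then I will add 10 µL of 1 mM inhibitor, giving about 10 µM with the gel volume included, or matched vehicle.
4. After 30 minutes, I will add the stimulus or its carrier and free the gels, working in a fixed order to keep the intervals equal.
5. An hour later, I will rescan and calculate percent contraction as 100 × (starting area − final area) / starting area.
6. I will average the triplicates and compare inhibitor with vehicle within donors. A viability stain will check that any weak contraction is not due to cell death.

If healthy treated gels stay wider than their controls, I will report that the result supports a role for ROCK in this rapid contraction, with the usual caution about relying on one kinase inhibitor.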